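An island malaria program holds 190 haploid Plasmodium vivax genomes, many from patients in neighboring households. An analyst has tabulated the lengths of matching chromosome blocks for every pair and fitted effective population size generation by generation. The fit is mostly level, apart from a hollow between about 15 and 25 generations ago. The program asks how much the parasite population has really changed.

Start with how the blocks arise. In a haploid population of size N, two lineages merge with probability 1/N per generation, so extra sharing implies smaller N. Recombination trims blocks of age g to a mean of 50/g cM, which supplies an imprecise clock. IBDNe combines these relationships.

Now add sampling. One mosquito can infect neighbors with sibling parasites, contributing blocks under 1.5 generations old. The fit must accommodate these, and some distortion can surface near generation 20 even with flawless calls.

The remedy must therefore select on age. Raising the length floor to 4 cM mostly discards old blocks, harming older estimates while sparing the siblings' blocks.

Age is known only in simulation. Generate a smooth history matching the island's sample size, recombination and markers, remove blocks younger than 1.5 generations, and refit. Any false hollow should become much shallower, but verify this, as experience elsewhere is mixed.

For patients' isolates, use hmmIBD at 2 cM and substitute r = total shared length / map length. Prune at several r values down to 0.25, calibrating this unproven substitute in simulation to avoid inflating recent N. Report a broadly level history with a possibly artificial hollow.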